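A flat chromatogram might persuade you that your bacteria made no peptide. Yet with leaky E. coli grown in reactors, acid extraction can miss nearly all the product, probably because it is shut inside membrane vesicles. Detergent and a gel reveal it.

Immunologists face a related trap. Cultured T cells can stain ever more faintly for the receptor TIM-3 while their total supply rises, because antibodies outside cannot see the internal stock. Both assays seem to count only what is within reach.

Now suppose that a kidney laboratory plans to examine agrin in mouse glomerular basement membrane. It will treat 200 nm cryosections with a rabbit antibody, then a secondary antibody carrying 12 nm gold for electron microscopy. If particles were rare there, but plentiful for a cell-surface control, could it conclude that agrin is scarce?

Once again the target is enclosed, and a weak signal may mean only weak access. The matrix stands where the vesicle and cell membranes stood, probably holding back the bulky gold. Agrin can look scarce this way even when fluorescence finds it easily, so the conclusion would be unsafe.

Dissolving the barrier would erase the anatomy. Instead, use three layers: the rabbit primary, an unconjugated goat anti-rabbit bridge, and gold anti-goat. Block with IgG-free bovine albumin, try the bridge for two to three hours, and give the gold two hours at about 1:15. Judge the bridged signal against sections lacking primary or bridge.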